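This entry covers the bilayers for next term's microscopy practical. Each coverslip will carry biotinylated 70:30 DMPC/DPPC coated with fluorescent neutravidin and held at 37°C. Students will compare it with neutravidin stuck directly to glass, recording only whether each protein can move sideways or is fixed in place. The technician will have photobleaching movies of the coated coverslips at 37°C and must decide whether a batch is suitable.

A hasty sign-off might say "single phase" when the movies show only "mobile". That matters when work depends on uniformity or speed, because neutravidin on this blend recovers fully yet diffuses more slowly than on fully fluid lipid. This class asks only whether the protein moves, which ordinary recovery answers whatever causes the slowing.

1. Let the coated coverslip settle at 37°C, so that the check matches the class conditions.
2. Record the starting brightness, bleach a spot and film until the signal levels off. Stopping early understates recovery.
3. Subtract background and correct against an unbleached region, because imaging itself fades the dye.
4. Calculate the mobile fraction as (final − just bleached)/(starting − just bleached). A value near one means that essentially all the protein can move.
5. Repeat at other positions and on the protein stuck to glass, to confirm that students will see a clear contrast.

No fluid reference or AFM is needed for this purpose. If the bilayer spots refill and the control stays dark, label the batch "protein mobile" and issue it.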